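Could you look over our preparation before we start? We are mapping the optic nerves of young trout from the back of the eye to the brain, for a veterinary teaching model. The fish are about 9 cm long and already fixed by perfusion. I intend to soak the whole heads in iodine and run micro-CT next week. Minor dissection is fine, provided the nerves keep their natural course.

Remove both lenses before soaking. They concentrate iodine and harden the beam, which can throw dark streaks across your nerves. Make a small slit at each corneal margin, divide the lens ligament and muscle, and extract the lens without traction. Keep the tissue moist and the eye cups seated, so the nerves remain undisturbed.

Leave the skull unopened. Start with four days in 50 mL of stirred, room-temperature aqueous 1% iodine and 2% potassium iodide (w/v), refreshed daily. The evidence is preliminary, so check streaking and penetration on one head first.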